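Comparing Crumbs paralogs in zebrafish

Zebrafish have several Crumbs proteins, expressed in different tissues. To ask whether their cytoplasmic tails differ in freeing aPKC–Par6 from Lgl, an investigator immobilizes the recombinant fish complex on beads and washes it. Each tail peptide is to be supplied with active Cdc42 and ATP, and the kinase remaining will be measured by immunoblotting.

A hasty experiment would declare the paralogs equivalent even if their strengths differed greatly. Isolated complexes behave as if their nucleotide pockets were mostly empty, allowing ATP alone to release most of the kinase in minutes. This bypasses the slow ADP departure that the regulators seem to promote.

Refill the pocket first, using 10 µM ADP in Tris-buffered saline with 10 mM MgCl2. Try 10–15 minutes, keep the ADP present, and work at 16 °C. Sample time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and immediately start with 100 µM ATP. Follow the kinase-to-bait ratio for 15 minutes, normalize it to the start, and compare initial slopes with that of ATP alone.

The empty pocket is an inference, and ranking fish paralogs this way is untested. Verify that loading suppresses release by ATP alone and that a reference tail with Cdc42 restores it. If the tails still look identical, reduce the peptide concentration, which may be saturating.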